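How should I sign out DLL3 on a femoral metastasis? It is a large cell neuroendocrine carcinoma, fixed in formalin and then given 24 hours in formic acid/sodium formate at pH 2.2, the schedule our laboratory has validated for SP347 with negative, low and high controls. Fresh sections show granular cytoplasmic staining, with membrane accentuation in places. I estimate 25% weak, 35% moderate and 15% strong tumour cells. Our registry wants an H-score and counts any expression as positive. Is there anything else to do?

Score it normally and report it as positive.

The bone specimens that need special handling are those left for a day or two in formic/hydrochloric acid, at around pH 0.1. That treatment can weaken real SP347 staining and create membranous staining in negative cells. Membranous-only staining in such a block is indeterminate, however extensive, and needs resolving on undecalcified or validated, gently decalcified tumour.

Your specimen had buffered formic acid at pH 2.2, on a schedule validated for this antibody. That solution is not known to cause the problem. The general evidence is limited to cell lines, but your laboratory has checked its own process, including the negative material that would expose false staining. You can proceed as follows.

1. Put the decalcifier composition and the 24-hour exposure in the report, so that later readers know how the tissue was treated.

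2. Check the run controls as you would for any stain.

3. Assess viable tumour and record cytoplasmic and membranous staining separately. Your granular cytoplasmic pattern is typical of genuine expression, and membrane accentuation can accompany it.

4. Assign each tumour cell one intensity, including zero for unstained cells. Your figures leave 25% unstained.

5. Calculate the H-score as 1 × percent weak + 2 × percent moderate + 3 × percent strong. Yours is 25 + 70 + 45 = 140, on a scale of 0–300. Keep the weak cells in the total and apply no adjustment for decalcification.

6. Apply the registry's threshold, and state the pattern beside the number, since an H-score does not convey localisation.

Suitable wording would be: "DLL3 (SP347) positive, H-score 140, granular cytoplasmic staining with focal membranous accentuation. Decalcified for 24 hours in formic acid/sodium formate by a validated process."

There is no reason to hold the result or request another biopsy.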